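In bloom-forming Hemiaulus diatoms, the heterocyst-forming symbiont can fluoresce red rather than orange and be invisible on filters. The usual count of orange Richelia trichomes then shows empty hosts even when nearly all are occupied. This rests on informal observations of H. hauckii in summer blooms near 30°N in the North Pacific, using 10 µm filters and 480 nm excitation.

Why the symbiont looks red is unknown. Optical interference from the filter may hide it, or the host's red chloroplasts may mask it. Moving cells to glass is usually not enough, because most intact cells conceal it there too.

To find it, collect live cells with a vertical tow of a 35 µm net through the upper 50 m. Examine them at sea on glass slides under transmitted light and epifluorescence, with optics that pass red emission. Crush the cells slightly, tease the contents apart and look for trichomes with heterocysts, whatever their colour. Score a cell as negative only after dispersing its contents. This reveals symbionts that filters miss, but it is manual and destructive, and gives neither depth resolution nor counts per litre.

Count hosts separately. A workable recipe is to settle 50 ml of formalin-preserved bottle water and count on an inverted microscope. If you need symbiont abundance, first check that prevalence and heterocysts per host are similar across your sampling depths. Then try estimating heterocysts per litre as hosts per litre × prevalence × mean heterocysts per positive host. Use locally measured ratios, and report the result as an estimate that assumes net-caught cells represent the bottle samples.

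Any count that relies on a colour misses organisms lacking it, and orange symbionts in one host do not validate a zero in another. The red form and its high prevalence shouldn't be assumed in other populations or with other excitation wavelengths. Elsewhere, keep using filters, but crush some live cells whenever known hosts look empty. It takes minutes, and live material cannot be recovered after the cruise.

If your conclusion depends on filter counts, split a fresh sample and score about 30–50 cells from several chains in each of three ways: on your filter, intact on glass and crushed on glass. Try green excitation on the filter too, if available.

Direct filter counts are right for the orange Richelia of Rhizosolenia and H. membranaceus, and wherever crushing reveals nothing extra. If crushed cells are also empty, report that none were detected and give the number scored. If crushing reveals symbionts that your filters miss, score crushed cells and count hosts separately.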